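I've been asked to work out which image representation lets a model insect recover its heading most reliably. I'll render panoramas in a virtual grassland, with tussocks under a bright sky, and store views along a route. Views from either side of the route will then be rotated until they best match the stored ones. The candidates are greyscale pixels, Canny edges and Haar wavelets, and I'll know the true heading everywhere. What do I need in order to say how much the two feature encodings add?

There will be bright sky in every frame, and that makes untouched greyscale too easy to beat. In level, unobstructed views of simulated tussocks it is about the worst encoding, yet at 1°/px the same pixels with the sky zeroed match Canny and beat wavelets. Perhaps the strong contrast ties the match to nearby silhouettes, which shift most as the viewer moves. With raw pixels as my only reference, I'd credit feature extraction for something a mask also delivers.

So I need two pixel baselines. I'll make a sky mask, look at what it selects, and set those pixels to zero in both stored and current views. Raw greyscale stays in as its own entry.

For each encoding, I'll shift the current panorama through a full turn and take the rotation with the smallest sum of squared differences from the stored view. An error above 22.5° counts as a failure. My score will be the sideways displacement at which 10% of locations fail, so larger is better.

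I'll run this at 0.5, 1, 2 and 4°/px. At 0.5°/px the wavelet entry should be first-level vertical Haar detail magnitudes, which beat pixels and edges at that resolution in most conditions. Downsampling removes their advantage in clear, level views, so I'll include horizontal details for the coarse settings.

Then I'll add 5° and 10° of pitch and roll, and an obstruction, because the winner will change. Sky-adjusted pixels usually lead under roll, but lose to wavelets under strong pitch and do badly when the view is blocked. Canny copes best with obstruction at 1 to 4°/px, but collapses under slight pitch at coarse resolutions.

My table will have a row for each resolution and condition, with both pixel scores in it. I'll claim a gain for edges or wavelets only where they exceed the higher of those two scores.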